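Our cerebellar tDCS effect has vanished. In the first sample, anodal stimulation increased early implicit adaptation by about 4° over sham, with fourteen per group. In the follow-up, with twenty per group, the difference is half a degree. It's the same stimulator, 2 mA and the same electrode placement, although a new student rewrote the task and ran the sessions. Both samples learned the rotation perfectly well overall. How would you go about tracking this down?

My best bet is that the first estimate was inflated by chance. With fourteen per group, only large differences reach significance, and cerebellar tDCS effects on adaptation have replicated inconsistently. The rewritten task is the main rival, because normal overall learning can hide a different mix of aiming and implicit adaptation.

I would work through it in this order.

1. Check whether the studies really disagree. Run both through one analysis script with the same early window and exclusions, plot individuals, and estimate the study by stimulation interaction with its confidence interval. If the standard deviation is around 5°, your 3.5° discrepancy has an uncertainty of roughly ±5°, so chance alone could explain it.

2. Compare the sham groups on the implicit measure. An unusually low first sham group suggests a lucky draw, while a shift in both follow-up groups points toward the task or instructions.

3. Run the two programs side by side. Film the hand and screen at 240 frames per second to compare lag, since added feedback delay reduces implicit adaptation. Check continuous versus endpoint feedback, target layout, trial spacing and whether the cursor really disappears on probe trials. Restore the original settings wherever they differ.

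4. Watch the student run a mock session. Listen especially to the instruction to stop aiming, and script it if it varies. Check polarity, sponge wetness, stimulation duration and timing relative to rotation onset. Verify the group codes against any device records, and ask whether both experimenters were blind.

If nothing turns up, report both samples with a pooled estimate and conclude that any effect is probably smaller than you first thought. If you find a meaningful difference, treat it as a hypothesis for a preregistered, double-blind test using the original task. Size that for the smallest effect you care about: detecting 2° with a 5° standard deviation takes about 100 per group for 80% power, which may decide whether it's worth pursuing.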